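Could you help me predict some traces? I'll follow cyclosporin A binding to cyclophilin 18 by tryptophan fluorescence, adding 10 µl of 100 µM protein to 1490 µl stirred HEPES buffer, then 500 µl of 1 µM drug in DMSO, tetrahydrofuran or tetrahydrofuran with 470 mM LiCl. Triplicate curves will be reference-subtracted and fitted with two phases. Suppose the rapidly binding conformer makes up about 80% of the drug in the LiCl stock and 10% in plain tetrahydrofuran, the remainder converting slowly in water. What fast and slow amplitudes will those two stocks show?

The final 2 mL contains 0.5 µM cyclophilin and 0.25 µM cyclosporin. With tight binding and protein in excess, the ready conformer would bind quickly and the remainder as it converted. The fluorescence rise would then divide about 80:20 between fast and slow phases for the LiCl stock and 10:90 for plain tetrahydrofuran, with equal totals.

If that prediction failed despite reproducible curves and clean references, the step to examine would be the drug addition. Adding 500 µl makes the sample 25% organic solvent, about 3 M in the case of tetrahydrofuran. Reference subtraction can remove dilution and solvent effects on baseline fluorescence, but it cannot restore binding. That much tetrahydrofuran is likely to perturb or partly unfold cyclophilin. Even if the fold survives, it solvates the hydrophobic drug much better than water does, weakening association and potentially shifting the conformer equilibrium. A dissociation constant rising from roughly tens of nanomolar to a micromolar would remove most of the signal, which is quite plausible here. DMSO at 25% is probably gentler, but is not an aqueous benchmark.

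The LiCl stock also contributes about 118 mM salt. Water should release lithium from the drug, and this ionic strength difference is probably minor beside the solvent effect.

As written, the amplitudes are therefore unlikely to report 80:20 and 10:90 reliably. Both tetrahydrofuran stocks will most likely give a weak or absent binding rise, distorted by mixing and slow protein changes, and the fitted values cannot be predicted from the stock populations. Instead, 5 µl of 100 µM drug should be added to 1,995 µl of protein solution, keeping the same final concentrations with only 0.25% solvent and about 1.2 mM LiCl. With dry stocks and prompt mixing, approximately 80% fast and 20% slow with LiCl, and 10% fast and 90% slow without it, are then expected, although the fast phase may appear as an unresolved jump.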